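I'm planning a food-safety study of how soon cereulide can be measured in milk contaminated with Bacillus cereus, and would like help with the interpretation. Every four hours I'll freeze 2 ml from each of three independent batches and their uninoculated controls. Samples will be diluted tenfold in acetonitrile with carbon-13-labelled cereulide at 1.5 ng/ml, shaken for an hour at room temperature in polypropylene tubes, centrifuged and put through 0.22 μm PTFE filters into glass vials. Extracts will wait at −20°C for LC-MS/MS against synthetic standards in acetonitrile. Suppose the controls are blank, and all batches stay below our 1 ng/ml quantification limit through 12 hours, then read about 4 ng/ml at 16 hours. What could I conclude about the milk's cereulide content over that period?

Cereulide is a very stable, hydrophobic cyclic depsipeptide. At 90% acetonitrile, milk proteins precipitate and the toxin dissolves well, surviving both room-temperature shaking and freezer storage. It can stick to plastics from watery solutions, but this solvent leaves it little tendency to bind polypropylene or PTFE. The labelled cereulide also goes in before shaking and filtering, so it shares any such losses and any ion suppression from the milk. Calibrating on the native-to-labelled peak ratio therefore makes your solvent standards appropriate.

You can take the results at face value. Assuming your figures include the tenfold dilution correction, the milk contained less than 1 ng/ml at each sampling through 12 hours and about 4 ng/ml at 16 hours. Agreement across three batches, with blank controls, supports reproducible production by the inoculum.

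Cereulide thus became quantifiable between 12 and 16 hours under your conditions, rising roughly fourfold or more in that interval. Smaller amounts may have been present earlier, so report the early samples as below the quantification limit.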